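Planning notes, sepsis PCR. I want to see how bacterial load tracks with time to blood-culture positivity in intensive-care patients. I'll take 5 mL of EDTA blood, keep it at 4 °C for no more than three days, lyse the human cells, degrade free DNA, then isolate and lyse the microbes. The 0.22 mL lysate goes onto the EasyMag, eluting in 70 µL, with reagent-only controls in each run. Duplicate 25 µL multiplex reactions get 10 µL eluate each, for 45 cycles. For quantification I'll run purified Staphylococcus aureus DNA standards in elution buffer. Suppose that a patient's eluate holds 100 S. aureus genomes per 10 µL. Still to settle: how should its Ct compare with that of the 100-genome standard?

Let's follow a staphylococcus from the tube. It spends up to three days in cold EDTA blood, where it barely grows and its thick wall mostly stays intact. If antibiotics or phagocytes have damaged it, it may lose its DNA during selective lysis and nuclease treatment, and if it resists microbial lysis, its DNA never reaches the silica. Those losses matter when we convert back to bacteria per mL. Here, though, we have stipulated 100 genomes in 10 µL of eluate, so they are already behind us.

What travels with those genomes? Haem, immunoglobulin and EDTA can all inhibit PCR, and 5 mL is a lot of blood, with eluate making up 40% of our reaction. But most of that material is discarded when we isolate the microbes. Only 0.22 mL of lysate enters the extractor, where the DNA binds silica and is washed again. EDTA starts at roughly 5 mM and would need to remain near millimolar levels to tie up much magnesium, whereas these steps should lower it by orders of magnitude. Most human DNA is gone too, and the instrument's washes are designed to remove guanidinium. Substantial inhibition is therefore unlikely, although reagent-only controls would not reveal it. A spike into negative-blood eluate would confirm this easily.

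By the time our genome meets the polymerase, it is purified DNA in elution buffer, just like the standard. The first denaturation leaves the two essentially equivalent, and sampling noise at 100 copies is about 10%, or roughly 0.15 cycle.

We should expect essentially the same Ct as the 100-genome standard, within roughly half a cycle to one cycle, probably in the low thirties depending on the assay. The standard curve is suitable for quantifying genomes in the eluate.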